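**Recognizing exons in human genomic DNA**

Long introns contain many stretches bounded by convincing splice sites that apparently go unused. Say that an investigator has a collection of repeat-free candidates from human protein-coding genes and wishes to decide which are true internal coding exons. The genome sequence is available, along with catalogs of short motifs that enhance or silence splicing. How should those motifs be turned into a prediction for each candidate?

The most useful step is to look on both sides of the splice sites. Real human internal coding exons are, on average, richer in enhancers and poorer in silencers than unused stretches. Their flanks differ in the opposite direction, which a scan of the candidate alone misses.

Admit candidates of at least 46 nucleotides with introns of at least 126. Working on the sense strand, remove 3 nucleotides from both candidate ends. Collect 100 nucleotides from each intron, beyond a gap of 20 upstream and 6 downstream. Let De be the fraction of candidate positions covered by motifs, and Di the fraction in the pooled flanks. Then

score = (De − Di) / max(De, Di),

with zero assigned if neither has coverage. Calculate this for each combined hexamer list. A real exon is favored above +0.136 for ESEcomb (enhancers) or below −0.216 for ESScomb (silencers). Including flanks improves accuracy by roughly ten percentage points for silencers and a few for enhancers.

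*A student asks, "How much can I trust the answer, and what if it lets me down?"*

Each score is right about seven times in ten when mostly ancient human exons with fixed splice sites are mixed equally with repeat-free unused stretches. Genome-wide, unused stretches dominate and false positives are plentiful. Young exons outside Alu repeats show weaker contrast, so a poor score does not exclude splicing. Use the score to set priorities, and when it conflicts with good evidence of spliced RNA, go with the RNA.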